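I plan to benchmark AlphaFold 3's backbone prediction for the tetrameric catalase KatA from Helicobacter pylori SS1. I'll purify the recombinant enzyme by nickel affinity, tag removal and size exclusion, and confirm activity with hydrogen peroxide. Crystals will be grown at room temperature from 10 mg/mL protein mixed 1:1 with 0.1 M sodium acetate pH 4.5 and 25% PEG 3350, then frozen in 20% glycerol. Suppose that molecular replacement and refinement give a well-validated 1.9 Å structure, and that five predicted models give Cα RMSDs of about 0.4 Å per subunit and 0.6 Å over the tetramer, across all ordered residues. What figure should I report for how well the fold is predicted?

The RMSD responds to differences between two sets of Cα coordinates, so I ask whether they could agree this closely if the prediction were wrong. Molecular replacement can imprint the search model on a structure, particularly worrying if that model was itself a prediction. At 1.9 Å, however, the diffraction data strongly constrain the backbone. A wrong trace would leave difference density and a poor free R factor, contrary to the validation described. Coordinate uncertainty is probably around 0.1 to 0.2 Å, too small to conceal a fold error. The same density would expose a contaminating host catalase through its mismatched sequence, which the peroxide assay alone would not.

Could pH 4.5, crystal packing or freezing have changed the reference? They might shift surface loops or slightly contract the assembly, but such changes would generally worsen agreement, and are very unlikely to move a different structure onto the prediction. A misfolded model or misarranged tetramer would give deviations of several ångströms. Because all ordered residues are included, the low values do not come from discarding poorly fitting regions either.

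I also consider how familiar the target is. Catalases, including H. pylori KatA, have long been represented in the Protein Data Bank, so training data and templates probably helped. That limits what this says about unfamiliar folds, but it leaves the measured accuracy for this protein intact.

I would report a Cα RMSD of about 0.4 Å per subunit as the figure for the fold, with 0.6 Å over the tetramer showing that the assembly is also accurately predicted. I would give the number of residues compared, the range across the five models and the template settings, and describe it as excellent backbone agreement for the ordered part of a protein with close structural precedents.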